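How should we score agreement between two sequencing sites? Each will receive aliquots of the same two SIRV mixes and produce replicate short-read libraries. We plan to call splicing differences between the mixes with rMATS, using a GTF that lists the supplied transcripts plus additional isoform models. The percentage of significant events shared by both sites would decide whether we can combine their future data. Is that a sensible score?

Clean up the lists first, because both sites could agree on nonexistent events. rMATS builds candidates from your GTF, and unexpressed isoforms add both real calls and absent structures, even at strict P cutoffs. My own guess is that the false ones feed on reads shared with real transcripts. Rerun each site's alignments with only the supplied isoforms, match coordinates, and inspect junction reads for calls unique to the full run. Since you know the true transcripts, accept an event only if each of its two paths fits at least one. Calculate agreement on those accepted events.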